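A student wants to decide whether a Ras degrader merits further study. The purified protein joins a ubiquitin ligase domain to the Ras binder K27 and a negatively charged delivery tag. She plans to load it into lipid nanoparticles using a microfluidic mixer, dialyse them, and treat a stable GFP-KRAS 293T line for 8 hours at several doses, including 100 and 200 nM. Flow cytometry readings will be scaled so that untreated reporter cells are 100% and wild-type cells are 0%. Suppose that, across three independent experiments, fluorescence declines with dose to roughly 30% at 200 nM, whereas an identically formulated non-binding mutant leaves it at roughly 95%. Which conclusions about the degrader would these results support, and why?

If this degrader later proved useless despite clean controls, the likeliest hidden step would be the inference from reporter to native Ras. Every measurement concerns GFP-KRAS. GFP adds lysines that a recruited ligase might ubiquitinate, and the fusion's abundance and turnover may differ from those of the native protein. The non-binding mutant cannot reveal this, because it engages neither form. To overturn the decision, however, native Ras would have to be largely resistant. K27 binds Ras itself, which has accessible lysines and can be ubiquitinated and degraded, while overexpression gives the degrader more substrate to clear. A difference in potency is therefore plausible, but complete resistance is much less likely.

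Fluorescence could also fall without targeted destruction. Particle toxicity or suppressed translation would have to explain a 70% loss, yet identically formulated mutant particles cost only about 5%. Binding alone is also a poor explanation, since K27 should not quench GFP, and merely relocating the reporter would barely alter whole-cell fluorescence. Even if Ras inhibition slowed reporter synthesis, such a long-lived protein would be unlikely to fall that far in 8 hours without faster removal.

The results would support the conclusion that the nanoparticles deliver functional protein to the cytosol, where it depletes GFP-KRAS in a dose-dependent, binding-dependent manner, removing about 70% of the background-corrected signal at 200 nM. Targeted degradation is the likeliest explanation, and the degrader merits further study. That work should include an immunoblot for endogenous Ras, with a catalytically inactive ligase and a proteasome inhibitor to confirm the route. Isoform selectivity and effects on signalling or growth remain to be measured.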